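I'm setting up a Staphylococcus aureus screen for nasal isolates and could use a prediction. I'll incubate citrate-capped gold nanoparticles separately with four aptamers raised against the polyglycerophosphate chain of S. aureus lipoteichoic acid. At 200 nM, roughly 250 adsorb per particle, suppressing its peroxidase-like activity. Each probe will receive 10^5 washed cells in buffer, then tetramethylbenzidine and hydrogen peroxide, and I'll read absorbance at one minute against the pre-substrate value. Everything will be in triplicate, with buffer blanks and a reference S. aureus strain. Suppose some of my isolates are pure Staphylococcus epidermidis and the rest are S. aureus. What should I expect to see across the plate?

Imagine that your blanks stay pale, your reference strain responds and your triplicates agree, yet the identifications turn out wrong. Those controls show that the probes respond to S. aureus, but none asks whether they also respond to another species. That takes us back to the choice of target.

The polyglycerophosphate chain of lipoteichoic acid is shared by S. epidermidis and many other Gram-positive bacteria. Raising aptamers against material from S. aureus doesn't make that backbone species-specific, and all four of your probes share the weakness. Differences in D-alanine or sugar substitution and in surface accessibility could alter the signal, but a clean screen would need them to nearly abolish binding across S. epidermidis strains. That is unlikely without deliberate counter-selection, particularly as these features also vary within a species.

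In your assay, the adsorbed aptamers suppress catalysis, and binding to cells should draw some away from the gold, restoring activity and producing blue oxidised tetramethylbenzidine. Whatever response S. aureus produces by this route, the same number of S. epidermidis cells should produce something broadly similar. Subtracting the pre-substrate reading removes particle colour and turbidity, but leaves this real binding signal untouched.

Provided the reference responds, you should expect both species to turn blue above the blanks with all four probes, probably with overlapping intensities. Your S. epidermidis isolates would therefore be false positives, and the plate could look as though everything were S. aureus. Before screening, run several confirmed strains of each species, and trust differences in the four-probe pattern only if they hold for independent isolates. For a specific screen, use aptamers against a target such as protein A, counter-selected against S. epidermidis, and confirm identities by tube coagulase, nuc PCR or MALDI-TOF.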